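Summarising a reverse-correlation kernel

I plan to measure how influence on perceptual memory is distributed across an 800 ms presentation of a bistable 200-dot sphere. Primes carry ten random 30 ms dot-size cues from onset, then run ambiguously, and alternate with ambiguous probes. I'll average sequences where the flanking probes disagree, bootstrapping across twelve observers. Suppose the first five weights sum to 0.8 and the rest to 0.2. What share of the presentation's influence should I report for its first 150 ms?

Let's draw the 800 ms presentation as a line and mark the cues. Ten cues of 30 ms cover the first 300 ms, and the first five cover 150 ms. Dividing 0.8 by the total of 1.0 compares the first 150 ms with the first 300 ms. To call that a share of the presentation, we would need the remaining 500 ms to contribute nothing.

But reverse correlation only measures sensitivity where we vary the stimulus. The last 500 ms has no weights because we put no cues there. Normalising cancels a common scale factor, but it cannot restore a missing part of the denominator, and bootstrapping observers won't reveal the omission.

Could we argue that the kernel has already died away? The mean weight falls from 0.16 to 0.04 per bin, which is a real early emphasis within the tested window. However, about 17 bins are untested. As a rough illustration, if they averaged 0.04, they would add about 0.67 and the early share would fall to 48%. Even 0.01 each would lower it to about 69%. Nor must the decline continue, since memory for a bistable stimulus could depend on the percept just before it disappears. Early cues might matter because they set a percept that then persists unchallenged, while a late cue could overturn it.

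So we report that the first 150 ms carries 80% of the summed kernel weight within the cued first 300 ms. Its share of the whole presentation cannot be determined from this design. To obtain it, we need equally strong random cues across all 800 ms, including the final moments, and then divide the first five weights by the sum over the full kernel.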